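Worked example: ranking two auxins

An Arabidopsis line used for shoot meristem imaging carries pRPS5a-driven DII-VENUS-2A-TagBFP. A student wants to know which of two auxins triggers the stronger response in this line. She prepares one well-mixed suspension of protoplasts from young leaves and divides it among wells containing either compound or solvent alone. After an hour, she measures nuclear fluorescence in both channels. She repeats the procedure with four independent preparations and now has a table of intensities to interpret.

Standard practice treats a smaller VENUS/TagBFP ratio as evidence of more signaling, which can mislead when the cells being compared have different ratios to begin with. The inflorescence meristem is the known example. There, this promoter and fluorophore pair give a central dip even without a degron, so a nondegradable line must be mapped before the center is compared with the periphery.

In the student's experiment, every well is drawn from the same suspension. The treatments receive the same mixture of cells, and no difference in tissue position separates them. The ordinary solvent comparison is therefore appropriate.

She should subtract background, calculate VENUS/TagBFP in each intact, adequately bright cell, and take the median for each well. Within each preparation, the response is 1 − (treated ratio/solvent ratio). She then compares the compounds at equal concentration, using the four preparations as paired replicates and checking that TagBFP stays steady. The compound with the reliably larger response causes more sensor degradation at that dose and time. A spatial baseline would add nothing to this ranking.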